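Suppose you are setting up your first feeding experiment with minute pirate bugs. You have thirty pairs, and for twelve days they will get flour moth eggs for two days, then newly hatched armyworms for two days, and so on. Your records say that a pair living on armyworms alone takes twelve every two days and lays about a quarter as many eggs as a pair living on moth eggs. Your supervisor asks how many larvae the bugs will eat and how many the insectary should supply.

Most of you will say three armyworm periods at twelve each, so thirty-six per pair, perhaps a few less. But think about which animals gave you that twelve. They were chronically underfed. A bug coming off two days of eggs seems able to live on its reserves, and it largely ignores the larvae even when the dish holds nothing else.

So begin by comparing fecundity on the two foods. A fourfold gap tells you to expect strong suppression.

Next, multiply your baseline, B, by a ratio, r. Start at 0.3 for two-day alternation, or 0.1 if both foods share the dish. You get 3.6 larvae per period, or about eleven per pair altogether.

Then find overall intake relative to an armyworm-only diet, which is r times f, the fraction of time larvae are available. That is 0.3 times 0.5. Half the days deliver just 15% of the prey, and roughly 15% of anything they carry, provided they are eaten equally completely.

What do you order? You rear what you offer, and you offer the same surplus in every group receiving larvae. At twenty per dish, these thirty pairs need 1,800, before controls.

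Your controls are eggs alone, larvae alone, no prey, and eggs alternating with no prey. If that last group lays as well as your experimental group, the armyworms add little nutrition. Start half the alternating pairs on each food.

Finally, pilot several cycles, because these ratios come from a single predator and food combination, and reserves are an inferred explanation. Count survivors at every change, record dead bugs, and correct for losses in predator-free dishes. Expect a higher r with longer gaps, better or preferred prey, or predators with small reserves. And if treated prey ever look less harmful on a mixed diet, check how many were eaten. Exclusive feeding remains your worst case, though even the smaller dose can do harm.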